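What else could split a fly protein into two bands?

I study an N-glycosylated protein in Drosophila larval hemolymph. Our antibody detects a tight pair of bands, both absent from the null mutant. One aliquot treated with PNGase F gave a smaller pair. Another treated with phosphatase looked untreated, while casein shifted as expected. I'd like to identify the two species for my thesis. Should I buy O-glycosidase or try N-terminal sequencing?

First use the two enzymes you already own on the same aliquot. Phosphorylation can escape separate digests, possibly because glycans obscure the shift or because glycans or folding protect the phosphate. Casein tests neither possibility. There is little evidence on how widespread this is, so check it directly.

1. Collect hemolymph with protease inhibitors but no phosphatase inhibitors. Denature it in SDS, then add excess nonionic detergent.
2. Make mock, phosphatase-only, PNGase F-only and double reactions, matching all buffers and incubations. Deglycosylate first, then supply phosphatase and cofactors.
3. Blot them in neighboring lanes, making sure that the smaller pair resolves.

The result to look for is two bands with PNGase F but one with both enzymes. That points to phosphorylation, provided the single band is about as strong as the pair together and inactivated phosphatase leaves the pair intact.

A pair that remains after thorough double digestion would justify your other ideas, without excluding stubborn phosphate. For now, your thesis can say that the glycosylated protein's mobility was unchanged and phosphorylation is unresolved.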